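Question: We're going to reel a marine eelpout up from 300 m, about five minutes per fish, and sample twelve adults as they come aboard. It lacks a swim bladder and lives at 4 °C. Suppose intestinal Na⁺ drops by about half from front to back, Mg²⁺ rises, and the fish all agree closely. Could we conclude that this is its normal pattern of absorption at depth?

Best answer: All twelve will share a rapid pull through water just before measurement. When a collection method can add outside fluid at one end of an organ, it can produce the same spatial trend every time, and replication won't expose it.

Seawater arriving in the anterior intestine would add Na⁺ and dilute Mg²⁺ there. That gives exactly your pattern, so you could be attributing the reel's work to the epithelium.

Brief ascents do seem to force seawater into fish without swim bladders, so those data alone would describe only the post-capture state. For a resting profile, let most fish recover in aerated seawater at 4 °C. Try nine days to several weeks, checking that values settle, and finish with at least four days unfed and untouched. Then test the group-by-segment interaction against your deck fish, allowing for repeated samples within individuals. A vanishing gradient would point to capture, although holding also changes pressure.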